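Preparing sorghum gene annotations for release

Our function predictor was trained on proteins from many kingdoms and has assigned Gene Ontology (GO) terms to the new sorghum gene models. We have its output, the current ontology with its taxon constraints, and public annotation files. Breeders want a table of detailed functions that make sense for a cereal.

Most people first delete each non-plant term and its descendants. This erases valid labels: epidermal cell fate specification is curated for root genes, although its ancestor, epidermis development, has been marked as never occurring in plants.

1. Pool experimentally supported terms across green plants, because sorghum alone would miss common functions.
2. Add plant-only terms, then all ancestors. Log which terms introduced each ancestor so that surprises can be traced.
3. Examine every constraint conflict through its annotations. Real plant processes stay, whatever lies above them. Reject apparent computational predictions bearing manual codes, then rebuild the ancestors.
4. Move each prediction outside the set to the most specific allowed ancestor along every upward path, since its broader meaning may hold. Release these as hypotheses beside the originals.
5. Justify lost experimental annotations, trace surviving animal terms, and restore valid functions that lack annotations, because errors run both ways.

Better accuracy has not been demonstrated, so score the table against held-out experimental annotations before claiming it.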